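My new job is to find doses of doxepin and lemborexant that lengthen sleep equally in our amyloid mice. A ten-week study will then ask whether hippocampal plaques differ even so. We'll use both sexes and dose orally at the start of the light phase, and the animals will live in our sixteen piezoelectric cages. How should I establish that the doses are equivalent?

The handy readout is a proxy, and I'd be trusting it equally under two different treatments. If one changes something else that the proxy responds to, that change will pass for the thing I want. It reminds me of super-resolution imaging, where a protein can seem to follow a membrane marker better just by becoming more plentiful, probably because its signal gets less noisy.

My unwanted variable is time spent awake but motionless, breathing steadily. That is probably why piezo inflates sleep particularly under doxepin. I could accept a dose that adds little real sleep, then declare any plaque difference unrelated to duration.

Equal piezo gains won't demonstrate equal sleep, so EEG/EMG has to set the doses. I'll implant a subset and give vehicle and each drug in balanced order, with washouts, at the study's dosing time. I'll score wake, NREM and REM hourly, and calculate piezo minus EEG sleep for each treatment and lighting phase. Then I'll adjust doses until the confidence intervals rule out meaningful differences in EEG total and NREM sleep.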